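A spider taxonomist would naturally assume that animals kept for years in 95% ethanol on a shelf hold no useful RNA. They can nevertheless provide thousands of gene sequences. Drying probably retards breakdown, and software can rebuild a sequence from overlapping scraps.

An RNA biochemist might likewise expect the detergent Empigen to remove every protein that is not touching or crosslinked to RNA. But the exon junction complex closes around its RNA and stays shut, so even a subunit bound indirectly will pull the RNA down. Both specialists underestimate how much detectable material harsh conditions spare.

Exercise.

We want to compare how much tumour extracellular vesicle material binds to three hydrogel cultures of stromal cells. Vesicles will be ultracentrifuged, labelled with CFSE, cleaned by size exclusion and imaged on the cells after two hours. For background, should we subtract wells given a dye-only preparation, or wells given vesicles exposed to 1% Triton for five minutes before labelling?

Solution. The second option equates a damaged sample with an undetectable one, yet a measurement may need only what the damage spares. Triton stands where ethanol and Empigen stood, and large particles with labelled amines stand for the recoverable RNA. Unlike those welcome survivors, these would inflate the background, so that all three cultures might seem to bind almost nothing. No shared mechanism is implied.

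Subtract the dye-only wells, and run buffer and processed unconditioned medium alongside. Even when these are all low, brief Triton before labelling can leave cellular fluorescence close to the untreated value. Unlysed vesicles and protein aggregates could each make convincing puncta, and which dominates is unknown. Keep the Triton wells as a separate test, and examine both eluates by particle count, fluorescence and electron microscopy to see whether treatment removed anything. Until the source is resolved, describe the result as cell-associated labelled material.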